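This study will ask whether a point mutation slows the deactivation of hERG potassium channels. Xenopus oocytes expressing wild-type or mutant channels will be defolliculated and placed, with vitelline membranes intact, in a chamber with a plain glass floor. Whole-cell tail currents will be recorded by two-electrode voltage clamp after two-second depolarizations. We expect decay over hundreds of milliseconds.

Slow charging can masquerade as slow gating when a peeled oocyte rests on bare glass and its underside is imaged, which is why such recordings use a polyethylenimine coating. Our oocytes retain their vitelline membranes, so no bare plasma membrane will rest on the floor, and the uncoated chamber is suitable. We will subtract leak, exclude the capacitive transient and fit each tail with two exponentials. Treating each oocyte as one replicate, we will compare time constants at matched voltages and interpret a consistent increase as slower deactivation.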